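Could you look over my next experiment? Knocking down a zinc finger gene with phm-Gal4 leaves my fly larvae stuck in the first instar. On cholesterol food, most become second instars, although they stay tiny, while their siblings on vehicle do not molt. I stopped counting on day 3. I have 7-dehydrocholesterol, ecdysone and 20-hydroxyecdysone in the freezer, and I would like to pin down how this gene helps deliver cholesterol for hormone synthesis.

Those second instars stay tiny, whereas a corrected supply defect should allow normal growth. Extra substrate can squeeze one molt out of a broadly weakened pathway, so delivery may be fine.

Repeat with vehicle, cholesterol and all three freezer compounds, adding 5β-ketodiol and 5β-ketotriol if possible. Include control larvae and an npc1a knockdown as your supply reference, starting at 40 µg cholesterol per ml of food. Record instar and size on day 5 at 25°C, and follow the cholesterol vials onward.

From the third instar fractions, compute (precursor − vehicle)/(ecdysone − vehicle), provided ecdysone itself works well. Values near one mean full rescue, judged against replicate scatter.

Pursue delivery if cholesterol restores essentially normal development. An abrupt rise between neighboring compounds instead marks the last limiting step, while a steady climb suggests that many enzymes are reduced. If only hormone works, you need the late intermediates to separate those two. A climb could also reflect dose or stability, so check it against biosynthetic transcripts in dissected ring glands.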